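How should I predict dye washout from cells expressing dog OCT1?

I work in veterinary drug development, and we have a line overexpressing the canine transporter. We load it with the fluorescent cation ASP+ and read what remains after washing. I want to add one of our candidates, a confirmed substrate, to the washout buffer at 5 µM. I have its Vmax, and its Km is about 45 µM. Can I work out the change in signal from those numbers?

Constants measured for uptake do not tell you what a compound does on the cytoplasmic side. Your numbers give 10% outside occupancy, which tempts people to predict slightly faster exchange. Yet an OCT1 substrate well below its Km can hold back a preloaded probe, leaving about twice as much inside by two minutes. You need to measure it.

1. Gauge the internal concentration with [Vmax × S/(Km + S)] × time/cell water. If influx were 120 pmol/min/mg and water 6 µL/mg, your 5 µM bath could produce up to 20 µM inside within a minute.

2. Measure uptake of 2 µM dye with 20 µM candidate, and then reverse their roles, because the answers can differ. Calculate percent inhibition as 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Continue even if it is zero, since export could still be strongly inhibited.

3. Preserve out-of-range values. Anything above 100% may signal stimulated efflux. Consistently negative values mean extra accumulation, so provisionally expect higher retention, and confirm by varying both compounds from about 0.3 to 50 µM.

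4. Do the decisive experiment. After 60 minutes of loading and two washes, apply buffer or candidate, and calculate candidate-to-buffer retention ratios at 2, 5 and 10 minutes.

5. Read at zero and within the first minute as well, when much of the separation may occur. Simple exponential decay predicts ln(ratio) = (k_buffer − k_treated) × t. If the ratio rises and then levels off, use a different model.

6. Run the washout in empty-vector cells and quantify intracellular candidate. When screening further compounds by counterflow, test negatives for direct uptake, or you may miss substrates that slow export.

The twofold figure rests only on dobutamine with sumatriptan in overexpressing cells, and blockade from inside remains a hypothesis. Your canine system could show stimulation or no interaction. Weak expression or substantial passive diffusion should shrink any effect.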